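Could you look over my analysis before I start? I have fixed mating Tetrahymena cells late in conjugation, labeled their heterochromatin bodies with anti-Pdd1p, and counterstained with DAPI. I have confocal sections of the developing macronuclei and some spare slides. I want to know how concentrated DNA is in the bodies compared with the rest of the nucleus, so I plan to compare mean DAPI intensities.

These bodies stain poorly with DAPI but intensely with an anti-DNA antibody, so they probably concentrate DNA where your analysis would report depletion. Stain the spare slides for Pdd1p and with a sequence-independent antibody against double-stranded DNA, using different host species. Outline bodies by Pdd1p, subtract background, and divide body intensity by nucleoplasm intensity. Report both labels as relative staining, since the evidence is qualitative. Support the antibody result with fluorescence in situ hybridization (FISH) for an eliminated repeat. Simply switching dyes is unreliable, because the cause is unknown and another dye may share the bias.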